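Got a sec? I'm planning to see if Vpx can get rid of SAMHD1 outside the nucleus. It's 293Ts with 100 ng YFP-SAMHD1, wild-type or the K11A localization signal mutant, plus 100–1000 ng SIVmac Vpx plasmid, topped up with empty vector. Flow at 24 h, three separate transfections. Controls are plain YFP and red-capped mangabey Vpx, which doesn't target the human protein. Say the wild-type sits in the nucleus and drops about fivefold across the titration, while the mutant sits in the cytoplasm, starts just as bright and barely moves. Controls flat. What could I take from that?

Vpx works as an adaptor. The SIVmac protein grips the C-terminal end of SAMHD1 and brings it to the CRL4–DCAF1 ligase, which ubiquitinates it for the proteasome. K11 is at the other end, in the import signal, so K11A should relocate the protein while leaving the Vpx-binding site intact.

You are removing a lysine, though, and that's where ubiquitin attaches, so could the mutant survive just because it has lost its attachment site? K11 would have to be almost the only usable one. SAMHD1 has dozens of other lysines, including several near the end Vpx holds, and cullin ligases generally modify whichever accessible lysines are within reach. Losing a single one in the N-terminal tail is very unlikely to turn a fivefold drop into almost nothing.

Your other observations fit a real location effect. Equal starting brightness means the mutant isn't simply swamping the machinery, flat YFP argues against toxicity or promoter competition, and the mangabey control shows that the loss needs a Vpx that recognises human SAMHD1.

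So I'd take it that SIVmac Vpx efficiently removes nuclear SAMHD1, while SAMHD1 kept in the cytoplasm largely escapes, at least over 24 hours and this dose range in 293Ts. That's good evidence that efficient degradation depends on SAMHD1 getting into the nucleus.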